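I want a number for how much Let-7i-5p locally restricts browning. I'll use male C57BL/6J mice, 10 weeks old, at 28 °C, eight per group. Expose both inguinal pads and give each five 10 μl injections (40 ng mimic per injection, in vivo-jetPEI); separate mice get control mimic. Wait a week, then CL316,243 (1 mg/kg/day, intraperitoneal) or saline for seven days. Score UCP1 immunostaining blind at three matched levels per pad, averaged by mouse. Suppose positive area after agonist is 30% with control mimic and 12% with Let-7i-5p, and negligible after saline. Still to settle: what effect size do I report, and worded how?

The relevant comparison is between the two agonist groups, which share surgery, transfection reagent and CL316,243. Staining after saline is negligible, so essentially all the positive area is induced and there is no baseline to subtract. The difference is 30 minus 12, or 18 percentage points, and the ratio is 0.40, a 60% reduction.

Can I call that local, given that some mimic may leak from the pads? Each pad gets 200 ng, so a mouse of roughly 25 g receives 400 ng, about 0.016 mg/kg. Systemic delivery of such RNAs usually takes something around 1 mg/kg, roughly sixty times more. Even complete escape would spread very little through the body, and that trace would have to suppress browning from a distance more effectively than the concentrated dose does in the pad. That is too unlikely to alter the wording.

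The mouse is the unit, giving eight per group, and I will calculate 95% confidence intervals for the difference and ratio from the individual mouse averages. I will name the measured quantity as stained area, giving the absolute change with the relative change beside it.

With those intervals added, the report will read: “Local injection of Let-7i-5p mimic into inguinal fat reduced CL316,243-induced UCP1-positive area from 30% with control mimic to 12%, a decrease of 18 percentage points, or 60% (eight mice per group).”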